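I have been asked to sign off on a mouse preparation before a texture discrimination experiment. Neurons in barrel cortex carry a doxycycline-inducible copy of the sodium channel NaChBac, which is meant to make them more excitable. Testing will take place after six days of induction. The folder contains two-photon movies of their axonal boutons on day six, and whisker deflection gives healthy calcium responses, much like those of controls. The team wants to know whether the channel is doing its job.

These movies cannot tell me that. After days of channel expression, axonal calcium can look normal in cells that barely fire. NaChBac can do this in fly Kenyon cells, probably because slow depolarisations admit calcium and local compensation boosts the influx. It does excite some other neurons, so I need to find out what ours do.

The deciding measurement is spike output for a known input on day six. An earlier recording could miss later changes.

I will make somatic whole-cell recordings in vivo from about ten expressing cells and ten cells in channel-free mice given the same doxycycline. In current clamp, I will hold near −60 mV and deliver one-second steps in 10 pA increments from −40 to +100 pA, extending the range until controls fire reliably. Cortical cells will probably need much more current.

Then I will compare spike rate against current, peak rate and input resistance. Only fast, narrow events count, and I will check them by eye. Plateaus lasting over 100 ms get their own column.

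To confirm that the channel works, I will step in voltage clamp from −100 mV to voltages up to +30 mV. I will apply a 50 ms moving median, subtract the current in the last 100 ms and take the inward peak in the first 100 ms. Leaky recordings can hide this current, so I will analyse with and without them. The Kenyon cell cutoff of 0.8 GΩ will need resetting for these lower-resistance neurons.

If patching proves impossible, I will image whisker responses in cell bodies and average ΔF/F over every soma, including silent ones, with no threshold.

I can sign off if the same current produces more spikes. Fewer spikes mean suppression, whatever the boutons show, and unchanged input resistance would argue against leak as the cause. We would then need another manipulation, validated in the same way.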